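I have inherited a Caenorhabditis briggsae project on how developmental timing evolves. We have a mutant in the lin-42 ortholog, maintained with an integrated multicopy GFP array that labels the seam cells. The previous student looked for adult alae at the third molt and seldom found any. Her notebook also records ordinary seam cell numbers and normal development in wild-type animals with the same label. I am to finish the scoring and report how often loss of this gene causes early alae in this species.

So far, every mutant observation comes from animals carrying the array. In C. elegans, some multicopy hypodermal reporters take a lin-42 null from nearly always making early alae to rarely making them, while another has little effect. Our weak phenotype could therefore reflect either the species or the label. The evidence covers one C. elegans allele, so I cannot assume suppression here and must test this particular array.

The notebook's checks do not settle it. A labeled wild type has no early alae to suppress, and cell number can remain normal when alae are lost.

My first and most important task is to cross the array out. DIC shows alae without fluorescence, so the unlabeled mutant can provide the baseline. I will keep absent, partial and complete alae as separate categories, since similar overall frequencies can hide differences in completeness.

Next I will raise labeled and unlabeled mutants in parallel, letting eggs hatch on sparsely populated food plates. Starvation suppresses lin-42 phenotypes in C. elegans, and I want to exclude it here. I will watch individuals molt to learn whether vulval invagination is a reliable third-molt landmark in this mutant. I also need its arrest rate. Until I have that, I will plate over four times my target, as I would for the C. elegans null.

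Then I will use Fisher's exact test on both the share with any alae and the share with complete alae. Some 20 animals per strain can reveal a drastic difference. For the reported frequency I want about 100, enough to place a middling value within ten percentage points.

If the label shifts either measure, I will reserve it for cell counts or replace it with one that passes the same test. The penetrance I report, and any later claim of rescue or suppression, will rest on unlabeled animals.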